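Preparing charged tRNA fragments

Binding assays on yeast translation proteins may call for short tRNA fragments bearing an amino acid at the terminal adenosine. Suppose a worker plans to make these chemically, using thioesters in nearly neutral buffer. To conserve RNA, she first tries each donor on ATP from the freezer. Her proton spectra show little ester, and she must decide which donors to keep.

Judge the donors on unprotected adenosine. ATP, ADP and AMP all understate charging, probably because their extra charge raises the diol's pKa. The nucleoside behaves much like RNA's singly charged phosphodiester, and its 5′-hydroxyl scarcely reacts.

Incubate 20 mM adenosine with 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, for at least a day at room temperature. The yield is the diol esters' share of the total H1′ integral. Experience varies between laboratories, and overhangs alter yields, so confirm the choice on your own base-paired fragment.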